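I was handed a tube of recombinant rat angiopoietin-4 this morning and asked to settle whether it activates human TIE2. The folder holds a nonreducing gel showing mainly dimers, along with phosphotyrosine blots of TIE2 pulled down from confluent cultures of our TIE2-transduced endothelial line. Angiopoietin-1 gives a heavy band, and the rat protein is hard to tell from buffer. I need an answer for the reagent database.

These lanes came from lysing monolayers, which mixes the receptor at cell contacts with all the rest. A mostly dimeric ligand might switch on only a little TIE2 at those contacts. If a tenth of the baseline signal quadrupled, I would see just 1.3-fold overall. More doses might not fix that, and the heavy control band proves only that I can detect strong agonists.

So I need to measure at the contacts themselves. I'll give confluent coverslips an hour with a dose series starting near 300 ng/mL, alongside buffer, angiopoietin-1 and angiopoietin-2. After fixing, I'll stain total TIE2, phospho-Tyr992 TIE2 and nuclei, keeping exposures matched and unsaturated.

I'll trace a few hundred random contacts per condition on coded images, using the total channel. For each, I want background-corrected phospho signal over background-corrected total, because merely gathering receptor could brighten a border. Three independent runs will be my replicates, and soluble TIE2 will check specificity.

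A consistent rise over buffer goes into the database as weak, junction-localized agonism. I'll enter "inactive under these conditions" only if imaging is negative too and the controls behave.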